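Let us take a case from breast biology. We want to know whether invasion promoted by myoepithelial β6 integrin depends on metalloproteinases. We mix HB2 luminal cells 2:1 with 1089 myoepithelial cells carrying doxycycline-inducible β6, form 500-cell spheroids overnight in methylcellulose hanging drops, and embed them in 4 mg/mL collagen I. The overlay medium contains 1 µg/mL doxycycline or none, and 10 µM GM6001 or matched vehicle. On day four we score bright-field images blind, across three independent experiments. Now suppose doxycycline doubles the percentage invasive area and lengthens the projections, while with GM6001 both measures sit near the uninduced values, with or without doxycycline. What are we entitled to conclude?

We notice first that doxycycline, our inducer, is itself a metalloproteinase inhibitor. Could it be interfering with the very activity we are testing? At 1 µg/mL we have roughly 2 µM, whereas substantial direct inhibition generally takes tens of micromolar or more. Any slight inhibition would also reduce invasion, so it could not account for the doubling we see. Both induced groups receive the same dose, leaving GM6001 as the only difference between them.

We can therefore read the pattern directly. Inducing β6 increases invasive area and projection length, and GM6001 removes that increase. Because the inhibitor leaves uninduced spheroids near their usual values, we have no sign that it simply suppresses all outgrowth. The result also makes mechanical sense, since cells generally need to cleave dense collagen to extend strands through it.

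We conclude that the extra invasion promoted by myoepithelial β6 depends on metalloproteinase activity in this model. As GM6001 is a broad-spectrum inhibitor, identifying the enzyme and the cell type that supplies it is our next question.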